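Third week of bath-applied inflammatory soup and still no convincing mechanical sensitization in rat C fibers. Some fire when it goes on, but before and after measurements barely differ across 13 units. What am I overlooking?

My best bet is that your sampling or test stimulus is hiding the effect. The firing shows that soup reaches at least some endings, but excitation and mechanical sensitization are separable. Soup can sensitize C fibers to heat with little mechanical change, so your result may be real.

If you find units by probing, you select those already sensitive and miss the very high threshold or insensitive ones that often change most. Search electrically, and analyze those separately from polymodal units, excluding low-threshold C mechanoreceptors.

Next, consider the stimulus. Von Frey thresholds can miss increased suprathreshold firing, while strong repeated stimuli cause saturation or fatigue that cancels it. Filaments can also miss a real drop in threshold, since neighbors often differ about twofold. Fix a feedback-controlled probe on one spot and take the force at the first evoked spike during a ramp, initially 0 to 100 mN over 10 seconds. This may not reveal more than filaments do, so try both on the same units. Then give 5 to 10 second stimuli near baseline threshold and at two and four times that force, at least two minutes apart. Get two stable baselines and run vehicle controls, since a flat response against declining controls could be sensitization.

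Timing and delivery come third. Effects can fade within minutes of washout, so test with soup present, starting about five minutes in. A common recipe is 10 µM each of bradykinin, serotonin, histamine and PGE2. Dilute it fresh from frozen aliquots and, assuming this is skin, apply it oxygenated at 32°C to the corium side through a ring. Use one exposure per field, because bradykinin responses desensitize and whole-bath application leaves every later unit pre-exposed.

Before another prep, replot the 13 units individually, subtracting ongoing activity and marking which fired to soup and which were first in their prep. Then add a heat ramp before and during soup in a few fresh units. If heat responses increase, the soup works and the issue is specific to mechanical responses. If they don't, replace the stocks and check delivery.

If mechanics still won't shift, try soup at pH 6.1, since sustained acidity can lower mechanical thresholds. Alternatively, inflame the tissue in vivo with carrageenan or CFA and compare with saline controls.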